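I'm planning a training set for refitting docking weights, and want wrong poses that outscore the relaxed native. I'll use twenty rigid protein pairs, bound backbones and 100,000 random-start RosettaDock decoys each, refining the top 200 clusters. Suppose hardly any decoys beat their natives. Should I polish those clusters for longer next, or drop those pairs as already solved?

Both options trust a search in which the right answer is supplied and the wrong ones turn up only by chance. With brief, local searches, a shortage of strong rivals may just mean that nobody started near them.

Here, refinement captures poses only within about 3–4 Å interface RMSD of a funnel. Deeper false funnels can escape all 100,000 starts, so you would discard useful pairs and leave the function's faults out of your training set. Longer polishing only revisits basins you already have.

Try low-resolution replica exchange before refinement. Use three temperatures, from mostly bound to mostly unbound, in four independent runs of five million steps. Drop the hottest level and interchain scores above +10, and refine all the rest, since low-resolution ranks are unreliable. Check that the runs populate the same regions, then take your training examples from non-native funnels that reach below the identically refined native.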